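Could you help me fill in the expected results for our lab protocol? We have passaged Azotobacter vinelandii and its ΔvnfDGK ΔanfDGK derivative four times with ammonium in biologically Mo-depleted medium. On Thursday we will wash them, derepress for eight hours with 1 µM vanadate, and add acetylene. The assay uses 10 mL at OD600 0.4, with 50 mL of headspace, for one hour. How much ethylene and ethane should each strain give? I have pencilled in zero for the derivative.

Replace that zero with about 220 ppm ethylene and 1.3 ppm ethane. For the parent, enter about 190 ppm and 1.2 ppm, which is practically the same.

These estimates follow from ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL, or 120 × rate for your bottles. Plan on rates of 1.6 for the parent and 1.8–1.9 for the derivative, in nmol/min/mL at OD600 1, with 0.6% ethane in each.

Your deletions leave vanadium cofactor synthesis in place, and the derivative builds up NifDK that may use this cofactor. That explanation is inferred and the rates are thinly supported, so try a pilot bottle first.

On Thursday, add cell-free blanks, a ΔnifDK culture and cultures given 1 µM Mo. Expect about 1.2% ethane from ΔnifDK, and roughly 1,700 ppm ethylene without detectable ethane from the Mo cultures. Measure ethane with 500 µL injections. Save pellets for deletion PCR, NifDK, VnfK and VnfG immunoblots, and Mo analysis, so that you can check an active derivative before anyone discards it as contaminated.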